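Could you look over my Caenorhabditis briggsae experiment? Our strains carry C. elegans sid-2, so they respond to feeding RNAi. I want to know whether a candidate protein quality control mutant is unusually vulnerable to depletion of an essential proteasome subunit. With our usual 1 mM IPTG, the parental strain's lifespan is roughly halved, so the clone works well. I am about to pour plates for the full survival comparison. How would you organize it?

Find a gentler dose before you pour that batch. With lifespan already halved, proteasome loss may be too severe for any protective pathway to help, and a vulnerable mutant could look just like its parent.

Start by inducing cultures at 0.1, 0.25 and 1 mM IPTG, with the same density and a fixed time of 2–4 hours. Match plate IPTG to each culture for now, and add late L4 animals. Look for a condition in which the parent keeps about 80–85% of its normal lifespan, going lower if all three are too harsh. Those figures come from limited work on C. elegans synthetases, so let your own pilot decide.

Next, put both strains on two mild doses, each with an identically induced empty-vector control. Use a log-rank test between the treated strains, and compare their values of 1 − (mean RNAi lifespan / mean control lifespan). Verify comparable depletion by qRT-PCR.

If they still die quickly together, reduce induction again. If neither is affected, raise it.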